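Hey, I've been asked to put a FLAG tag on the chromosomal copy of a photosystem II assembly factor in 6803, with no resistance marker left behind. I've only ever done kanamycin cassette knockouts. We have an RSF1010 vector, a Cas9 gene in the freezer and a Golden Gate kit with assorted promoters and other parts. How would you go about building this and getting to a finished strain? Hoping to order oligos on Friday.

I'd build one RSF1010 plasmid carrying inducible Cas9, a constitutive sgRNA, and a donor with 350 to 800 bp arms. Assemble Ptrc, its 5′ UTR, the constant region, theophylline riboswitch B and untagged Cas9, in that order. The tight switch limits lethal leak, while the strong promoter supplies enough Cas9 to edit every chromosome copy. Add nickel-inducible PnrsB driving LVA-tagged MazF for curing, since RSF1010 persists without selection.

Put a short linker and 3xFLAG before the stop codon, unless that end is processed or functionally important. N-terminal tags must follow any signal peptide. For Friday, order two or three guides cutting within about 30 bp of the insertion, the tag, arm primers, outside screening primers and any parts your kit lacks. Silently destroy each PAM or seed in the donor, and check for overlapping genes and internal Golden Gate sites.

Conjugate, select without inducer, then plate with and without 0.25 mM theophylline to check killing. Restreak green survivors on inducer until PCR shows full segregation. Cure on nickel without antibiotic, confirm plasmid loss, then sequence, blot and check PSII function. Allow about two months.

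If Cas9 proves troublesome, two-step kanamycin/sacB replacement uses the transformation you already know.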